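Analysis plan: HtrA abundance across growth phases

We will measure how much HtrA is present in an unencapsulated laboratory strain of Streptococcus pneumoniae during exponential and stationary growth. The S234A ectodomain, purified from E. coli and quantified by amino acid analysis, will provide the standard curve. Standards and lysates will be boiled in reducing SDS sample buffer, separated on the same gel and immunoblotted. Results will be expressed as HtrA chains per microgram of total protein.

The choice of S234A would matter if we were assigning an assembly state. The wild-type ectodomain is monomeric in solution, whereas this mutant also forms hexamers without added substrate, so that question requires sizing both under matched conditions and taking the resting state from the wild type.

Here, boiling in SDS dissociates the standard into individual chains, and chains are what we count. No sizing comparison is needed. We will use the S234A dilution series as planned and read lysate amounts from the linear part of its curve.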